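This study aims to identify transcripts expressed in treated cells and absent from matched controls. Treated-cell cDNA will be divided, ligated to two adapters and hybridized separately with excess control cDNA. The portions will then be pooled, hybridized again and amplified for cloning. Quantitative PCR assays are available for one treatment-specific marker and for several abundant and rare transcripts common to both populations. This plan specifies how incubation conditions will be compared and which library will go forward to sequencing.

**Design.** First-hybridization time and second-hybridization polyethylene glycol (PEG) concentration will be varied together. Durations of 8, 18, 30 and 45 hours will each be followed by either 5% or 15% PEG.

**Rationale.** A longer first step improves suppression subtractive hybridization but depletes the single strands needed to form amplifiable, two-adapter hybrids. Unless added PEG restarts annealing, durations beyond roughly 18 hours may yield nothing. A time course in one buffer would therefore favor short incubations and could miss the best condition entirely.

**Procedure.** Each tester portion, about 10 ng, will receive a 60-fold excess of driver in 5 µl of buffer with 5% PEG 6000–8000. Samples will be denatured under oil, held at 68 °C for the assigned time and pooled without further denaturation. In the 15% arm, stock will be added at V × (target − current)/(stock − target), where V is the pooled volume, giving 2.5 µl of 55% PEG per 10 µl. All samples will hybridize for 24 more hours before dilution, end filling and nested suppression PCR.

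**Assessment.** Product formation will be scored first, at a fixed cycle number. Blank reactions will be recorded as failures of that combination of time and PEG, and will not count against the duration itself. For each successful library, transcript levels will be divided by their levels in an equal mass of starting cDNA. The marker must rise, and shared transcripts must converge to low but measurable abundances.

**Decision.** The most enriched condition that amplifies reliably will be sequenced. We expect this to be a long first step followed by 15% PEG. Should the addition be impractical, we will use about 8 hours.

**Limitations.** Support for these timings is narrow, and the failure point will vary with input, complexity, salt and PCR sensitivity. An on/off marker will probably overstate the gain for modestly induced transcripts.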